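How much can go missing before a test notices? I've been reading that old mice can emit almost youthful sounds from their inner ears despite losing many of the hair cells that generate them. Nobody is sure why, though perhaps the remaining cells are enough. Counting stained cells reveals the damage.

Similarly, a mildly weakened bacterium can kill injected insects as efficiently as its parent, probably because either overwhelms their defences. They separate once the dose allows a few survivors. In both cases, an undiminished outcome conceals a diminished source.

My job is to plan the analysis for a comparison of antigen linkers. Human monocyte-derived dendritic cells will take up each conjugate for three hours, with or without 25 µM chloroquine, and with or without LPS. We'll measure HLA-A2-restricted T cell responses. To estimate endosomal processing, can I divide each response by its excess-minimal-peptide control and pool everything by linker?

My denominator is a heavily driven response, and anything sitting on a plateau cannot correct for losses beneath it. Excess peptide resembles the overwhelming inoculum, and HLA-A2 molecules the hair cells. Losing some would probably shrink only my numerator, inflating the apparent endosomal contribution.

This chloroquine treatment can actually lower surface HLA-A2 while peptide responses hold, though the evidence is limited and supplies no correction factor. So I need both a direct count and a gentler dose: matched HLA-A2 staining, expressed as a background-subtracted drug-to-vehicle ratio per donor, and peptide diluted to match the conjugate response. Wherever HLA-A2 falls, I'll report that impaired processing and reduced MHC-I are inseparable, and seek the route with inhibitors that preserve it. I'll also keep wells with and without simultaneous LPS apart, since TLR4 stimulation can make presentation proteasome-dependent.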